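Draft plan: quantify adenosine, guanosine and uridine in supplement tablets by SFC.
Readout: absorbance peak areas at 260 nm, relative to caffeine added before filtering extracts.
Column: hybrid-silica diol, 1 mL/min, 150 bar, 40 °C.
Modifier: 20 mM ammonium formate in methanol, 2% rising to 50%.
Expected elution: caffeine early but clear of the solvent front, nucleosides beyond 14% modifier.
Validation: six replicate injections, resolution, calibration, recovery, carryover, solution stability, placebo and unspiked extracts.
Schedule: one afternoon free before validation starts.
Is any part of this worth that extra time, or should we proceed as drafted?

The detector registers absorbance at 260 nm as material leaves the column, and each area ratio to caffeine is meant to give the amount of a nucleoside in a tablet. For that to hold, the nucleoside must dissolve and survive filtration, each peak must belong to one compound, area must track concentration, and caffeine must be a steady reference.

Dissolution deserves thought because guanosine is poorly soluble in many solvents, and caffeine added to an extract cannot correct for material that never dissolved. However, recovery and solution stability should expose precipitation or selective loss on the filter. Supplements can also contain caffeine, which would inflate the denominator and depress every result, but the unspiked extracts will reveal that. The placebo and resolution tests address interfering peaks, while calibration and carryover cover the relationship between area and concentration.

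The least secure link is the steadiness of caffeine. At 2% modifier, the pump delivers only about 20 µL of modifier per minute, and an early peak can be sensitive to small delivery errors, incomplete equilibration or gradual changes in the column surface. Its retention time may therefore wander more than those of the nucleosides, which elute beyond 14%. Yet the assay uses its area, and a modest shift in time should leave that nearly unchanged while the peak remains clear of the solvent front. If the shift or the injection solvent does disturb integration, six replicate injections will show it as imprecision in the very ratios being reported. Baseline drift from the gradient should also be manageable, since methanol and formate absorb little at 260 nm.

Each plausible failure thus either has little effect on the reported quantity or is tested directly during validation. An afternoon of preliminary work would mostly duplicate those tests, and nothing stated makes failure likely enough to justify running them twice. Proceed as drafted.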